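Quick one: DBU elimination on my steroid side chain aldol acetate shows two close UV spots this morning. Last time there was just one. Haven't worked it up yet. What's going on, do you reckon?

Most likely it's the E and Z enones, assuming both spots are strongly UV-active. Leftover acetate is next, particularly if your steroid already has a chromophore.

Co-spot against the acetate and starting materials, then stain. If acetate remains, add another equivalent of DBU and give it a few hours. Otherwise, wash an aliquot with ammonium chloride and take an NMR. Well-separated enone vinyl signals suggest E and Z, while nearly identical ones with doubled methyl doublets suggest epimerization, if there's a stereocenter beside the ketone.

Longer exposure won't reliably improve an E/Z ratio and worsens epimerization, so if the acetate is gone, work it up now. Separate with a shallow gradient and keep both, since the unwanted alkene isomer can sometimes be re-equilibrated.

If it is E/Z, check whether the aldol enolization ran warmer this time. With LiTMP and complex ethyl ketones, going above −30 °C can mean more Z after elimination. Yours may differ, so try a small batch enolized at −50 °C or colder.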